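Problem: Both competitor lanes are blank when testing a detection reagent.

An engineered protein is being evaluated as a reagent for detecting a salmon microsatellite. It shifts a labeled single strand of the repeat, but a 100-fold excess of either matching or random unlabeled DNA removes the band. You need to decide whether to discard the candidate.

Most people first try less competitor. That helps, since at 100-fold excess even a tenfold weaker binder can remove about 90% of the signal. However, titration cannot reveal a better target that is missing from the tube, such as the opposite strand. Before discarding the protein, measure dissociation constants directly, for example by surface plasmon resonance, for each strand, the duplex and scrambles matched in length and composition. Compare the apparent constants as ratios. Call it nonspecific among these DNAs only if they are similar, and record its preference as undetermined until then.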